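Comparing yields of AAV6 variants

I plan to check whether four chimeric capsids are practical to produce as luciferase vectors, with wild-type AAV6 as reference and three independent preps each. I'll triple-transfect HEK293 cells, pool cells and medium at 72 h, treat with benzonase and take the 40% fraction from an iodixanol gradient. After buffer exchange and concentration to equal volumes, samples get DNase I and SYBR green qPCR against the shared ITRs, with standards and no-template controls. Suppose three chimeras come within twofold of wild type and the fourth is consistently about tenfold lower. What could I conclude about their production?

Benzonase and DNase I remove unprotected DNA, so the qPCR estimates packaged genomes, and equal final volumes make the titres comparable as yields. ITR qPCR can bias absolute titres because of the hairpin structure, but all five vectors carry the same genome, so that bias largely cancels in the ratios. Pooling cells and medium also covers differences in how readily the capsids are released.

A twofold difference is within the usual variation between preps and titrations, whereas a tenfold deficit repeated across three independent preps is well beyond it. The measurement comes after purification, so the deficit could arise in assembly, packaging, stability or recovery. Any of those is a real cost when the question is whether the vector is practical to make.

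You could conclude that three chimeras produce about as well as wild-type AAV6 and are practical to take forward. The fourth is a poor producer in this workflow and would need roughly ten times as much culture to give the same number of vector genomes.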